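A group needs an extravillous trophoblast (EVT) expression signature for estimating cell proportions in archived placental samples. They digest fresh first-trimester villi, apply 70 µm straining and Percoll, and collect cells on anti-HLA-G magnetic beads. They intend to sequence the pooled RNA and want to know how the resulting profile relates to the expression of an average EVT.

A lysate weights each object by its RNA content. Here the objects include both EVTs and weakly HLA-G-positive syncytiotrophoblast fragments, which digestion creates and selection carries along.

Let fragments make up a fraction p of objects, each holding r times an EVT's RNA. Their contribution is proportional to pr, and that of EVTs to 1 − p. The syncytial share is therefore f = pr/(pr + 1 − p).

Fragments contain about 5–15 nuclei, so take r = 10 as a rough, unmeasured assumption. For p = 0.03, f is then about 0.24. A gene with relative abundance E in EVTs and S in syncytium appears at (1 − f)E + fS, so syncytial genes enter the EVT signature.

Deeper sequencing leaves f unchanged, and further HLA-G selection may recapture the fragments. Lowering p calls for a property that distinguishes the populations better, namely size. Estimate p by counting several hundred Hoechst-stained objects microscopically, pipette the large multinucleated ones out of a thinly spread suspension, and recount before lysis. Finding none among 600 bounds p near 0.005 with 95% confidence, and hence f near 5% under our assumption.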